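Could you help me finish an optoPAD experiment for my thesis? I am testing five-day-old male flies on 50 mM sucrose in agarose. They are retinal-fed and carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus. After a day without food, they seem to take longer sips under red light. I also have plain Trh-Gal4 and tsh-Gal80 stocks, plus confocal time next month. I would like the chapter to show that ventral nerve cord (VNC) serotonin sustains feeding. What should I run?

Spend your confocal time on the brains of these males, and for now attribute the longer sips to VNC and brain cells together. Your cross removes most brain expression but can spare a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. Those SEL cells lie where sugar-responsive neurons are found, making them a serious alternative explanation on sucrose.

First, stain for mVenus and serotonin, and count double-labeled SEL and PLP cells in several animals. Examine each cluster closely, since a handful of cells is easily overlooked beside a bright cord.

Second, build full-driver and brain-restricted tsh-Gal80 groups to run beside the flip-out. Allow for overlap in the brain between the two restricted patterns.

Third, assay each genotype fed and after roughly 24 hours of starvation. Have food contact trigger two seconds of light, to limit the locomotor slowing caused by VNC serotonin. Try several intensities, with unlit brothers and illuminated genetic controls.

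Fourth, calculate separate effects for sip length and the gaps between sips. For approximately normal data, divide the difference in means by the pooled standard deviation to get Cohen's d. Otherwise use Cliff's delta, P(test > control) − P(test < control).

Fifth, tabulate the directions by genotype and state. The broader drivers may shorten sips while yours lengthens them. Even that would leave the location open, since a small brain subset can work against the rest.

Sixth, if the images agree, write: "Stimulating Trh/tsh neurons, including VNC cells and a few SEL and PLP cells, prolonged sips in starved males."

Finally, test SEL with a selective driver, or remove the residual brain expression and rerun the assay. Your preferred claim needs the effect to survive in flies with verifiably unlabeled brains. The SEL identification is only positional, and both SEL-driven feeding and a side effect of slower walking remain hypotheses.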